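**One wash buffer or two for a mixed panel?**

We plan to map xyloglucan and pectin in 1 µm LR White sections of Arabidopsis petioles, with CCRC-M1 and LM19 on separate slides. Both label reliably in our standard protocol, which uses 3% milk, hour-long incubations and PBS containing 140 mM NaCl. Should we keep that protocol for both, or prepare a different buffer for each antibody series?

**Best answer**

One solution serving two sets of binding reagents is worth examining, because an ingredient that one set tolerates can hinder the other when it is very concentrated. In wall labelling, that concern applies to the 500 mM NaCl customary for CCRC antibodies. It can make LM and JIM labelling inconsistent, probably by weakening binding, which is why 100 mM is advised in its place.

Your PBS, however, has only 140 mM, and both antibodies already work in it. The high salt concern gives no reason to change a successful protocol at that concentration. Keep your PBS for all washes and secondary dilutions, and run your usual controls.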